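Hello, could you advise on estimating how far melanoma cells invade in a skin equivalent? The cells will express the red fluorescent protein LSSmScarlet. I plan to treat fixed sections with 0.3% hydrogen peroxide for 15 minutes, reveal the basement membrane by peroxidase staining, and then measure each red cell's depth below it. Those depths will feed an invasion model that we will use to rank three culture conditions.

First establish that your cells stay visible through the peroxide, which eliminates the fluorescence of purified LSSmScarlet in solution. Should fixed sections behave likewise, which remains to be shown, missed cells could distort your depths and ranking.

Image two spare sections before and after 15 minutes in either peroxide or buffer, washing first and keeping settings constant. Compare cell numbers and after/before brightness, subtracting background. If peroxide performs worse, try an unblocked, peroxide-free far-red antibody stain first, or record cell positions before blocking. Fit the model only to positions obtained by a route that preserves the cells.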